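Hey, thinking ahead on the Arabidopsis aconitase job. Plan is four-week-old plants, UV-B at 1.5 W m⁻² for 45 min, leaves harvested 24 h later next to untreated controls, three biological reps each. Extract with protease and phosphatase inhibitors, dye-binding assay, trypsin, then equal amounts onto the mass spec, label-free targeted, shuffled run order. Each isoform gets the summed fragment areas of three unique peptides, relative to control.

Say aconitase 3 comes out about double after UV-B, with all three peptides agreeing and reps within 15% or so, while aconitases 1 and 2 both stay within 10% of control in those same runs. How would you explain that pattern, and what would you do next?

With equal protein loaded, you're measuring each isoform's share of the total, so losing Rubisco after UV-B could make everything else appear to rise. But doubling would require losing roughly half the leaf protein, and it would lift aconitases 1 and 2 too. They're flat, and three agreeing peptides make interference or a modified peptide an unlikely explanation.

I'd read this as a real, isoform-specific doubling of aconitase 3 protein, plausibly part of a mitochondrial stress response. Next, run a time course of transcript and protein over those 24 hours to see whether increased transcription explains it, measure aconitase activity, and test whether an aco3 knockout is more sensitive to UV-B.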